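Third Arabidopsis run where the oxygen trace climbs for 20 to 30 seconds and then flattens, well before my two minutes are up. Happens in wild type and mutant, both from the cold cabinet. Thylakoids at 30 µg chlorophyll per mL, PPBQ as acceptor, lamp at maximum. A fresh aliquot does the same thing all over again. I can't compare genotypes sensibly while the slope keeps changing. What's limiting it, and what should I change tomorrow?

My best bet is photoinhibition from running the lamp at maximum, with PPBQ running out as the next candidate. Both would restart with a fresh reaction. To separate them, let a trace flatten and add a second dose of fresh PPBQ. If the rate returns, the acceptor was limiting. If it doesn't, the thylakoids have probably been inactivated.

Tomorrow I would work through these with wild type:

1. Turn down the light. Try 25%, 50% and 100% on separate aliquots, and use the lowest setting that gives nearly the full initial rate, often around 1,000 to 2,000 µmol photons/m²/s. Use a heat filter and hold the chamber at 25 °C.
2. Make fresh PPBQ and use about 0.5 mM, adding it just before the run. Include 1 mM ferricyanide to keep it oxidised. Two PPBQ are needed per O₂, so 0.1 mM supports only 50 nmol O₂ per mL, about 30 seconds' worth at your loading and a typical rate. Avoid going much higher than 0.5 mM, as excess quinone can inhibit.
3. Drop to 10 to 15 µg chlorophyll per mL. This slows acceptor use and oxygen buildup. If the plateau always comes at the same oxygen reading, look for bubbles or a signal at the top of its range, and start with buffer partly purged with nitrogen.
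4. If it still bends, suspect fragile thylakoids. Prepare them fresh, keep them dark on ice, and assay near pH 6.5, with 1 M betaine to stabilise oxygen evolution. A spinach control or warm-grown wild type will show whether the problem is specific to your prep.

You don't need two straight minutes to compare genotypes. Fit a fixed early window, such as 5 to 20 seconds, subtract the dark slope, and alternate genotypes across at least three independent preps each. Confirm that your chosen light nearly saturates the mutant too.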